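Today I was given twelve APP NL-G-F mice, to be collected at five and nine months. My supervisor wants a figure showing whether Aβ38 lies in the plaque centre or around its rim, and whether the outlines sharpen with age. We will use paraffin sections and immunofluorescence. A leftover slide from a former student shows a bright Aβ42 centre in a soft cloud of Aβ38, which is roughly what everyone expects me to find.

Before I trust that cloud, I need to know how the slide was fixed. Paraformaldehyde (PFA) followed by formic acid can produce exactly that picture in this line, while Bouin's or Davidson's fluid gives solid plaques. Perhaps PFA holds these quickly formed deposits too weakly to survive the acid, though that is unproven. The fixative is my biggest decision.

I'll use Davidson's, mixing 37% formaldehyde, 95% ethanol, glacial acetic acid and water at 2:3:1:3. That spares me the picric acid in Bouin's, which is explosive when dry.

On collection days I'll perfuse with PBS and immerse the tissue at once for one day, starting with twenty volumes at room temperature. For two mice at each age, one hemisphere will go into 4% PFA instead. Anything wanted for RNA must be set aside first, since acidic fixatives damage nucleic acids.

Processing will be 70%, 80% and 90% ethanol, three changes of absolute ethanol and three of xylene, an hour apiece. Then I'll embed and cut at about 6 µm.

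After dewaxing, the slides get four minutes in 98% formic acid. Autoclaving in citrate would be no escape, because it barely exposes Aβ42 in this line and PFA-fixed Aβ38 stays hazy anyway.

I'll stain one series with an N-terminal Aβ antibody and another for Aβ38 and Aβ42 together. Aβ42 by itself would look reassuring in either fixative. Neighbouring sections will skip the acid and get thioflavin S to check the dense cores.

Finally, I'll photograph the paired hemispheres without touching the settings and compare edges and Aβ38 signal. I need to see this myself, as the evidence is qualitative and offers no effect size. If the cloud belongs only to the PFA halves, I can't present it as a feature of the genotype. If the old slide was PFA-fixed, its caption must say that the haze may be artefactual.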